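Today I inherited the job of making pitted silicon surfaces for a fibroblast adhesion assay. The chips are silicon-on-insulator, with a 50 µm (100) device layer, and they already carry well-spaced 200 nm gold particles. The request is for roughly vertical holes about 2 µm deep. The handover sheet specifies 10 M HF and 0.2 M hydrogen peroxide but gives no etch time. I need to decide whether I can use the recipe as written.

Does the buried oxide matter here? It would under a film of 12–18 nm, where gold runs out of silicon almost immediately and this much peroxide can drive it sideways, leaving slits. My holes will end about 48 µm above the oxide, so I am effectively etching bulk material. The ordinary criterion applies: [HF]/([HF] + [H2O2]) is 0.98, well above 0.7. I'll keep the recipe, run a short time series with full HF protection, and pick the duration from cleaved sections in the SEM.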